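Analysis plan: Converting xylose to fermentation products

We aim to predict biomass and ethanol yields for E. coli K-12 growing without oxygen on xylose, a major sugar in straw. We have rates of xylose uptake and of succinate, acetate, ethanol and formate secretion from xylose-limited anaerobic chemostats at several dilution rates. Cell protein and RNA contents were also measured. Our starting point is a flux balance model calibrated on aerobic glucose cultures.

We will re-estimate ATP maintenance before predicting any yield. Total maintenance, J, is a residual that absorbs errors in the model's assumed ATP supply. On glucose, it is around 70 mmol/gDW/h during rapid aerobic growth, yet around 20 and almost flat across growth rates during fermentation. Merely shutting off oxygen would carry over a cost tied to respiration. Reports from different groups are mixed, and those figures apply to glucose, so xylose requires its own fit and validation.

1. We will close oxygen and glucose uptake, open xylose uptake and enter the measured biomass composition. Both inherited maintenance terms will be replaced temporarily by one adjustable ATP hydrolysis flux.
2. For each steady state, we will fix growth rate, μ, at the dilution rate and succinate secretion at its measured value.
3. We will vary the hydrolysis flux until minimum xylose uptake equals observed uptake, and record that flux as J.
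4. We will fit J = NGAM + GAM × μ with both coefficients free, permitting a slope near zero. We will not scale down the aerobic line, since that would impose its shape.
5. NGAM will become the lower bound of the maintenance reaction. GAM will enter the biomass reaction through matched changes to ATP, water, ADP, phosphate and protons. ATP incorporated as a building block will be retained.
6. We will test predictions against acetate, ethanol and formate rates, all excluded from fitting.
7. We will compare fermentative ATP production with precursor synthesis costs plus four ATP per polymerized amino acid. A large surplus will prompt a search for inflated maintenance.

Yields will be reported with their sensitivity to both coefficients, for xylose-limited fermentation only. A different growth limitation, or the addition of nitrate for respiration, will require another fit.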